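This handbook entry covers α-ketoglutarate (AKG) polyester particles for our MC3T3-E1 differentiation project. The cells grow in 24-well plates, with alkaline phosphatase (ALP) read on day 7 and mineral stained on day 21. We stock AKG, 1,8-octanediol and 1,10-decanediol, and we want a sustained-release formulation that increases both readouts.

1. Select octanediol, putting tolerability ahead of slow hydrolysis. Cells ingest the diol too, and decanediol particles suppress differentiation and heighten macrophage inflammation.
2. React it 1:1 with AKG at 120 °C under vacuum for 36 hours, so that water leaves and chains grow.
3. Sonicate the emulsion, since smaller particles give more ALP.
4. Confirm that ALP and mineral exceed untreated, diol-only and size-matched PLGA controls, because free-diol tests alone can mislead.
5. Check macrophages with and without lipopolysaccharide, since the evidence for octanediol's mildness is limited.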